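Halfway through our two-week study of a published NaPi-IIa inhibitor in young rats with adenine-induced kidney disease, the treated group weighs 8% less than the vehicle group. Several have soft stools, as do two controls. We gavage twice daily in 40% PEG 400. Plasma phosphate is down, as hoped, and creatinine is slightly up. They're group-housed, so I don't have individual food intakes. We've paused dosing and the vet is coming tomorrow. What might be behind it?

My best bet is dehydration and reduced eating, with the PEG contributing and the inhibitor adding to it. Soft stools in both groups implicate the vehicle, but that alone can't explain the weight gap. I'd consider these causes, in order:

1. Fluid loss may be greater on treatment. PEG 400 is an osmotic laxative, adenine-damaged kidneys conserve water poorly, and NaPi-IIa inhibition can add sodium loss. Raised albumin, urea rising more than creatinine, and quick recovery with fluids would support this. Try 0.5% methylcellulose in both groups, rechecking exposure.

2. The treated rats may be eating less. That also lowers plasma phosphate, so confirm the drug effect with fractional phosphate excretion. If adenine is still in the chow, it changes their adenine dose too. Weigh food per cage now, and consider pair-fed controls next time.

3. The inhibitor may be worsening kidney injury. Phosphaturia, with any rise in calcitriol and urinary calcium, can cause calcium phosphate deposits. Suspect this if creatinine stays up after rehydration, and use von Kossa staining to help distinguish mineral from adenine crystals. It would call for a lower dose.

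4. The compound may be accumulating or irritating the gut, particularly if the published dose came from healthy animals. Compare plasma levels with published exposure, and reduce the dose or frequency if they are high.

Today, weigh and examine every rat, and offer wet mash and hydration gel to both groups. Check whether they have actually lost weight or just grown more slowly. Call the vet today for hunching, lethargy, marked dehydration, laboured breathing (possible gavage injury) or weight loss nearing your endpoint.

Ask the vet about fluids, ideally after collecting paired blood and spot urine for creatinine, phosphate, calcium and electrolytes, plus blood urea, albumin and bicarbonate. Note the time since the last dose. Before restarting, I'd run a short tolerability pilot in adenine rats with the new vehicle at full and half dose.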